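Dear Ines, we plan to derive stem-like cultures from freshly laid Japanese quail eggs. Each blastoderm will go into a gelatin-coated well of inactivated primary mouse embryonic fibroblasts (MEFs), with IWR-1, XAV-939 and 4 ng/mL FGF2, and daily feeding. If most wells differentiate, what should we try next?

Your recipe includes living support cells chosen by mammalian custom. Supports that look equivalent can give very different results with a new species, and when every well has the same one, its failure looks like a fault in the embryos or medium.

Here the borrowed support is the MEF layer, so you could wrongly write off quail. In this medium, chicken blastoderm mostly differentiates on MEFs, whereas most embryos give colonies on the STO mouse fibroblast line. Nobody knows why, so for quail this is only a suspicion.

Test the feeder next. Treat STO with 10 µg/mL mitomycin C for two hours, wash, and plate it a day ahead. Divide spare embryos between STO and MEFs, keeping both inhibitors and 4 ng/mL FGF2 throughout. If quail behave like chicken, far more embryos should give flat colonies on STO. In that case adopt it, but count on only several passages.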